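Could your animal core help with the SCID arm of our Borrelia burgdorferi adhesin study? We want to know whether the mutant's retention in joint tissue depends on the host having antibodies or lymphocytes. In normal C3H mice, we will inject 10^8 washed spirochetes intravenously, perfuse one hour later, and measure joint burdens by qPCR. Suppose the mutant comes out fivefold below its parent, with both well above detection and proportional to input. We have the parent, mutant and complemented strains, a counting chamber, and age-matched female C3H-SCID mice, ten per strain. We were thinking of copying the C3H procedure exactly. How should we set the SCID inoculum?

One hour after injection, a naive C3H mouse has not made an antibody or T-cell response to the spirochetes. What it has, and a SCID mouse largely lacks, is natural antibody and a standing population of lymphocytes. Natural IgM could plausibly alter complement deposition or clearance within that hour, so the comparison is meaningful, although it speaks only to immunity already present at injection.

The usual reason to consider a lower dose in SCID mice is that they control Borrelia poorly and develop high burdens and persistent arthritis. That takes days to weeks. These organisms need many hours to divide, so neither outgrowth nor progressive disease can affect a one-hour harvest. Raising the dose has no better justification, since both strains are well above detection in C3H mice and removing antibody is unlikely to push them below it.

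A more plausible way to be misled is that slower clearance leaves more spirochetes circulating in SCID mice, saturating joint binding sites and compressing the difference between strains. That would resemble rescue of the mutant. However, your premise is that burdens are proportional to input, which argues against the assay sitting near a ceiling. It does not guarantee linearity in SCID mice, but it leaves too little concern to justify a separate titration. Perfusion limits the contribution of organisms merely left in the blood, the parent shows any general shift in retention, and the complemented strain ties the defect to the adhesin. Changing the dose would itself create a problem, because host and inoculum would then differ together. Ten mice per strain should reasonably distinguish a persisting fivefold defect from its disappearance, though a small change may remain uncertain.

Use 10^8 washed spirochetes per SCID mouse for all three strains, counted in the chamber and delivered exactly as in the C3H arm, with the same one-hour perfusion. The answer to your question will lie in whether the mutant-to-parent ratio differs between the two hosts.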